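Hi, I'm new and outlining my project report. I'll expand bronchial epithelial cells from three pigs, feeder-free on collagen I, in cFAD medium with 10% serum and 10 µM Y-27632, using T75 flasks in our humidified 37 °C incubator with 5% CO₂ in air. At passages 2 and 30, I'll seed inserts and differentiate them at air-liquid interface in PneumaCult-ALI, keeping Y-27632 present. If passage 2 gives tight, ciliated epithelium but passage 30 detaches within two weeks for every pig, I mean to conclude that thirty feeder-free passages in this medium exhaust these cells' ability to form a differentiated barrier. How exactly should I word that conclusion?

Your sentence blames passage number and medium, so it matters what else the cells experience along the way. Y-27632 alters contractility and adhesion as well as sustaining growth, and keeping it at air-liquid interface could affect differentiation. But passage 2 would have ciliated in its presence, so it cannot be a general block. Serum can push airway cells towards a squamous state, but it is part of the medium you already name. Collagen, inserts and PneumaCult are shared by both passages, and failure in all three pigs makes a donor quirk unlikely.

The incubator supplies something less obvious. The CO₂ is there for buffering, but the air carrying it gives about 18 to 19% oxygen. The airway surface meets air too, so this might seem harmless. However, basal cells normally sit beneath other cells and divide rarely, whereas yours will divide for months as an exposed monolayer. Oxidative damage could accumulate, or select for cells that grow well and differentiate poorly. Passage 2 cannot control for this, because oxygen exposure grows with passage number. The same thirty passages in the same medium might preserve differentiation at lower oxygen.

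Detachment also shows less than "exhaust" implies. A sheet that lifts has failed to maintain a barrier in this assay, but its cells have not necessarily lost that ability for good.

If the results come out as described, write: "After thirty feeder-free passages on collagen I in cFAD with 10% serum and 10 µM Y-27632 at atmospheric oxygen, cells from all three pigs failed to maintain an epithelium under air-liquid interface conditions that supported tight, ciliated epithelium at passage 2. Oxygen exposure during expansion was not varied and may have contributed." I am confident in that wording, though oxygen's role is only a plausible risk.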